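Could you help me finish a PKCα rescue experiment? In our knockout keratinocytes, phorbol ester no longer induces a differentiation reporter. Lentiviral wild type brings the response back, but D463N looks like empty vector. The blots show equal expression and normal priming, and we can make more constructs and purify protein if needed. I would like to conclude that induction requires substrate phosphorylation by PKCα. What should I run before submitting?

Repeat the rescue with D463H added, matching protein levels. Both mutants are inactive, but D463N weakens ATP binding over a thousandfold and may lose non-catalytic functions despite normal priming. D463H loses roughly a hundredfold and tends to mimic or exaggerate wild type. Findings vary between labs, so titrate ATP and ADP binding and check PMA-induced turnover yourself.

If D463H rescues, catalysis is dispensable in that setting, though you should check for overshoot at endogenous expression. If both fail while one is regulated normally, your conclusion gains support. Corroborate it with acute inhibition.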